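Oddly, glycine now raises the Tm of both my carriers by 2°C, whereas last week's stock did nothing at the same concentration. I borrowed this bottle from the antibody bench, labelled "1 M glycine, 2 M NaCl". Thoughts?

My bet is the salt. That bottle adds twice as much NaCl as glycine, so 50 mM glycine brings an extra 100 mM NaCl. This could easily give 2°C, especially in a low-salt buffer, and it would explain why both carriers moved equally.

The other candidate is pH. Glycine solutions on an antibody bench are often around pH 9 for protein A binding or pH 2.5 to 3 for elution, and either could overwhelm a weak assay buffer.

Check the pH of a mock assay mix without protein, then run these in triplicate on both carriers:

1. Use buffer alone as the baseline.
2. Repeat the borrowed stock to confirm the shift.
3. Run last week's glycine, or a fresh salt-free stock, at the same concentration.
4. Add NaCl alone at twice the glycine concentration.
5. Combine your own glycine with that NaCl.

If NaCl alone gives the 2°C, you have your answer. If only the borrowed bottle does, suspect its pH or an unlisted additive, and ask its owner for the recipe. If glycine adds a shift on top of NaCl, sodium-dependent binding becomes worth testing with a titration, using KCl or choline chloride as the comparison.

For future screens, make stocks in assay buffer and readjust the pH. If salt does stabilise your carriers, try a little more in the purification buffer too.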